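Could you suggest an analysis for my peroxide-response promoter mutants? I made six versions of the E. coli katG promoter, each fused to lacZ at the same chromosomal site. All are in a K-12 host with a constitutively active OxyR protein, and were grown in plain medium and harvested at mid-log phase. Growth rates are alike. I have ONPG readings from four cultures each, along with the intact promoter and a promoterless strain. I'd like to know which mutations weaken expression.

Your enzyme readings can answer this directly. The usual worry with katG fusions arises when cells are dosed with oxidants, which can harm β-galactosidase and hide a different amount of induction for each agent. That calls for transcript measurements and tests on preformed enzyme and an unregulated fusion. Your promoter is activated genetically, in the same host and plain medium throughout, so there is no such exposure to investigate.

1. Confirm that the readings were taken while color development was linear.
2. Calculate Miller units as 1000 × (A420 − 1.75 × A550)/(t × v × OD600), with t in minutes and v in milliliters of culture assayed.
3. Subtract the promoterless value, then express each mutant as a percentage of the intact promoter.
4. Compare mutants with that promoter using cultures as replicates, allowing for the six comparisons with Dunnett's test.

Plot the individual cultures, and describe any mutant indistinguishable from background as below detection. You can read a reproducible drop as weaker expression from that construct.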